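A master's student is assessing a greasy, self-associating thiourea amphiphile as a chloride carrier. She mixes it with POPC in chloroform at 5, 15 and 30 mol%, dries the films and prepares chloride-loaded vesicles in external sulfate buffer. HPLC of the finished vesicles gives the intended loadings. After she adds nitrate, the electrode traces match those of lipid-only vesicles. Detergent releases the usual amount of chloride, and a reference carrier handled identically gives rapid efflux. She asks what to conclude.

Subtract the lipid-only trace and read the result at face value, then work through these questions.

1. What should she report?

She should report no detectable chloride/nitrate exchange in POPC at loadings up to 30 mol%, and describe how the compound was incorporated. The reference carrier shows that the assay responds, while the detergent confirms that chloride was still inside.

2. When would a similar negative need a second look?

It would if a self-associating amphiphile had been added to finished vesicles from a water stock. Such compounds can seem inactive that way yet work from DMSO, so one would repeat the run from a 5 mM DMSO stock with a matched solvent blank. Labs do not all see this effect, and it is best checked by comparing stock solvents within one assay.

3. Does she need that repeat?

No. Her compound was dried down with the lipid and is present in the vesicles at the intended loading. It never had to reach them from an aqueous stock, so she can move on to her next candidate.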